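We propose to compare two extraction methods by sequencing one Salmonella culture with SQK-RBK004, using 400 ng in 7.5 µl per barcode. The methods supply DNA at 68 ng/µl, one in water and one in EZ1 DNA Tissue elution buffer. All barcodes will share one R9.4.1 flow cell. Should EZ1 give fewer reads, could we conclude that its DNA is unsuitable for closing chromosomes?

Flow cell variation is the usual objection, but sharing one removes it. My concern is that the samples enter an enzyme reaction in different liquids. Whatever accompanies a sample can depress its signal, as when sheep swab extracts inhibit PCR so much that dilution uncovers missed infections.

Here only one arm exposes the transposase to 5.9 µl of elution buffer. It could lose for that reason alone, and you would reject usable DNA.

Volumes of EZ1 eluate above 2 µl are reported to inhibit rapid libraries, possibly through sodium azide. Please use 2 µl of each extract with 5.5 µl of water, without cleanup. Both arms then receive 136 ng, and about 125 ng can close a chromosome. Judge the methods by closure at 50× coverage or more.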